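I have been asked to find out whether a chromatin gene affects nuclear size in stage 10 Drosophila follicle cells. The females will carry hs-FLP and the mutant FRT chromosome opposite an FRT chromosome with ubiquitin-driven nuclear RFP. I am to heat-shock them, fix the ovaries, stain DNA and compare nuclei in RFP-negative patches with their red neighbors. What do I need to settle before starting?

Stage 10 makes me think briefly of the trouble with late MARCM clones. In one set of actin-Gal4/tub-Gal80 stocks, some follicle cells show apparently leaky GFP from stage 6, so green cells there may not all be mutant. But my marker is RFP driven directly by the ubiquitin promoter. Nothing depends on Gal80 repressing Gal4, so that stage restriction does not apply. Ordinary marker-loss scoring is workable at stage 10, and I can follow the normal routine.

1. I will induce mutant clones and wild-type control clones in parallel, with the same heat shock and rearing conditions.
2. I will ease the ovarioles apart with needles and fix them before any pipetting, then transfer them with 1000 µl tips. Pipetting damage can strip cells of marker and some other proteins, creating false clones. Careful handling reduces this without abolishing it.
3. I will put ovaries that cannot form clones through the same procedure, so that I know what damage looks like in my hands.
4. I will stage the chambers and inspect each negative patch before measuring it. Any with condensed DNA and diffuse nuclear signals will be excluded. I cannot say what share of false clones that catches, and they often look healthy, so traces of RFP or dimmed adjacent nurse cells will also count against a patch.
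5. I will look for a twin spot, the brighter sister clone. Polar and stalk cells are naturally brighter, so they will not count as one.
6. I will measure nuclei in the accepted patches and in nearby red cells of the same chamber, then compare the size ratios between mutant and control clones.

The design suits the question. I will set up the cross as proposed and score stage 10 by RFP loss.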